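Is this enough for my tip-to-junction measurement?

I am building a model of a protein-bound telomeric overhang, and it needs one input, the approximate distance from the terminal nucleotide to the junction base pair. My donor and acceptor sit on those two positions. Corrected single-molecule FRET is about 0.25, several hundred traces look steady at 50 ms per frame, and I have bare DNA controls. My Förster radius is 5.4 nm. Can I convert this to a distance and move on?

Yes, go ahead with the construct you have.

Low FRET from this layout becomes misleading when someone uses it to claim that an overhang never loops back. The tip might approach the duplex away from the acceptor, so that claim calls for comparing several acceptor positions. Your model asks only for the separation of the two sites you labeled. An acceptor farther into the duplex would measure a different distance, which you do not need.

Rearrange the usual equation to r = R0 × (1/E − 1)^(1/6). With E = 0.25 and R0 = 5.4 nm, the dye separation is about 6.5 nm. Enter it as an approximate restraint, allowing for the dye linkers and for uncertainty in dye orientation and environment. Motion faster than your frames is averaged into that value.

In the methods, give the label positions, corrections, Förster radius and frame time. You can describe the result as an apparent tip-to-junction distance of roughly 6.5 nm, with no close approach between those sites detected at 50 ms resolution.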